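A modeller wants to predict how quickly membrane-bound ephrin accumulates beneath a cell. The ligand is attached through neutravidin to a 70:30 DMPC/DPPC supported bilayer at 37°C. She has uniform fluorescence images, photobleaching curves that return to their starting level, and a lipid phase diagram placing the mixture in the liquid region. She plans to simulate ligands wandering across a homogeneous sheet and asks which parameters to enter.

Start with what generates a recovery curve. Unbleached molecules replace bleached ones wherever a fluid path exists. Hence R = (final − postbleach)/(prebleach − postbleach) approaches one whenever nearly all labels occupy connected fluid, even if that fluid surrounds solid islands. Islands below optical resolution also leave the image uniform.

Detours do cost time, however. For a brief, uniform circular bleach of radius w and half-time t, D = 0.224w²/t, so obstacles lower D, perhaps only modestly. Recognizing that requires a baseline. She should measure compositions running up to pure DMPC, with identical support, anchor fraction, loading and temperature, and find where D levels off.

Finally, neutravidin attachment can itself generate islands this close to melting, so evidence from lipid alone cannot exclude them. It follows that the decisive measurement is atomic force microscopy at 37°C, over fields about 3 µm wide, both before coupling and an hour afterwards. Calling new features gel remains an inference, which reversible disappearance on warming would support.

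An unchanged surface with plateau D supports her homogeneous sheet. Otherwise, her D describes only long-range transport, and she should model obstacles or choose a composition well within the plateau.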